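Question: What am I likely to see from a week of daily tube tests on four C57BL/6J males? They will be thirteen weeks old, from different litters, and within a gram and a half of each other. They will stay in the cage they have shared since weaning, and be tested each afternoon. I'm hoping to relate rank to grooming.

Best answer: A heavy mouse bulldozing the rest is unlikely with weights that close. Relying wholly on brief contests might also give one pause, since these probably reveal relationships without doing much to create them. Singly housed strangers can swap ranks all week for that reason, and may need home-cage encounters first.

That difficulty requires animals with no social history, however, and yours have lived together for over two months. Expect a fairly consistent order within several days, probably clearest at the top.

Go ahead with ordinary tournaments, two round robins a day, without staging any encounters. Reports on stability vary between labs, so apply the routine standard of better-than-chance consistency and four unchanged round robins.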